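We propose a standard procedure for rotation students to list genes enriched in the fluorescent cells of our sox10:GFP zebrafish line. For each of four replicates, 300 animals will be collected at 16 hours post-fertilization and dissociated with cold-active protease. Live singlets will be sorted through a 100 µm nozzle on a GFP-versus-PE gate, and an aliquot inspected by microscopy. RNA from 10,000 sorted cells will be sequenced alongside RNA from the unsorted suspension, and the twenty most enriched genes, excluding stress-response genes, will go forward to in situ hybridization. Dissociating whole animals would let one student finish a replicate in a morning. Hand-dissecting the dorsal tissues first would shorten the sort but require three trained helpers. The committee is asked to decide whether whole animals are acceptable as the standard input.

My first question is whether whole animals give enough cells in a reasonable sort. You need 10,000 from 300 embryos, or about 33 recovered per embryo. Assuming a few hundred fluorescent cells in each at this stage, that leaves room for substantial losses. Even if only 1% of events were usable positives, an assumed 1,000 events per second would finish in about 17 minutes. Dissection would save little sorting while adding handling time and differences between operators. Cold protease and your exclusion of stress genes further reduce the concern about handling artefacts.

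Whole animals do bring more yolk and autofluorescent material, but the GFP-versus-PE gate is suited to separating that from true GFP. Negative cells stuck to positive ones could contribute foreign transcripts, but singlet gating and microscopy already address that.

The more serious way for a convincing list to prove wrong would be to assume that fluorescent means neural crest. The otic epithelium also expresses sox10, and a transgene can label additional tissues. Yet your stated aim is genes enriched in the fluorescent cells of this line, so those cells belong in the sample. Dorsal dissection would probably retain the otic tissue anyway, and could discard other fluorescent cells that you mean to describe.

Then there is the reference. Against a whole-animal suspension, a broadly dorsal or neural gene could rank as enriched without being exclusive to GFP cells. It would still be truly enriched by your definition, and the planned in situ hybridization will show where it is expressed. The positive cells within the unsorted reference will compress the largest fold changes, but will not create false enrichment. Both samples also come from the same dissociation, which keeps the comparison well matched.

None of these concerns justifies three trained helpers. I recommend, with high confidence, that the committee accept whole animals as the standard input and approve the procedure as written.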